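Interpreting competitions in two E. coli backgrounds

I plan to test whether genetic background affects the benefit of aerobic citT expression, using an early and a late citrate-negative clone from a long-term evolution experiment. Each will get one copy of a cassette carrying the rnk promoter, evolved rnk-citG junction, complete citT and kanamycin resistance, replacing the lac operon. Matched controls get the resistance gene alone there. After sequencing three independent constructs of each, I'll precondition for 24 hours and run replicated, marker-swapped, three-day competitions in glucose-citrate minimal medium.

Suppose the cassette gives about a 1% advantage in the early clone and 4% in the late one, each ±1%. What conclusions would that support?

Let's start with what each competition isolates. Both competitors lack lac and carry kanamycin resistance, so those effects largely cancel. Marker swaps and independently sequenced constructs make a marker effect or stray mutation an unlikely explanation.

We might worry that a cassette at lac expresses citT differently from the natural duplication. Position and copy number could shift the absolute benefit, but we have the same promoter, junction and site in both clones. A shared expression offset cannot by itself create a difference between them. If the clones express or tolerate the same cassette differently, that is itself the background effect we are testing. The concern would matter mainly if we claimed these were the natural duplication's exact fitness values.

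The gap is about three percentage points, with an uncertainty of roughly 1.4. That is clear if the ±1% values are 95% intervals, and more marginal if they are standard errors.

We can conclude, with that level of confidence, that genetic background affects the benefit of this citT module. It helps the late clone by about 4%, while the early clone gains little and possibly nothing. This fits later evolution having made citT activation more rewarding, though it doesn't identify the responsible mutations.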